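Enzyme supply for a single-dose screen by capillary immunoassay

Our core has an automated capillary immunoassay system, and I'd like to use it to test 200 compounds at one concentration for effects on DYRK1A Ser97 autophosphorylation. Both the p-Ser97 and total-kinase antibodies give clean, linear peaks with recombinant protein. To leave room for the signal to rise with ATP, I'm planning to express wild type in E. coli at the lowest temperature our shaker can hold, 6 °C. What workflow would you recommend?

Keep the 6 °C expression, but switch to the Y319E or Y319D mutant. Cold-grown wild type will give you a small starting peak that stays small with ATP, even if its mobility changes. Ser97 phosphorylation belongs to folding and seems to depend on an earlier activation-loop phosphotyrosine, which cold may suppress as well. A negative charge at 319 substitutes for it. The same change at Tyr321 causes aggregation, and dephosphorylating mature enzyme won't restore a response either.

To prepare the enzyme, put GST at the N terminus and Twin-Strep at the C terminus, use a cold-shock vector, and induce for 24 hours with 1 mM IPTG. Keep everything chilled through Strep-Tactin and then glutathione purification. The kinase stays on the second resin and never sees phosphatase.

Each reaction takes 0.5 pmol in 100 µl of buffer containing 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP. Hold it at 37 °C for 30 minutes with compound at 1% DMSO, another 30 with 0.1 mg/ml BSA, and two hours with 100 µM ATP. Millimolar ATP can hide inhibition.

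Release the protein with SDS-urea buffer, check what dilution your capillaries tolerate, and measure p-Ser97, total kinase and phosphotyrosine. Remaining activity is (compound area − no-ATP area)/(vehicle area − no-ATP area). Titrate the hits and fit four-parameter logistic curves.

Before committing the library, run both mutant and wild type with and without ATP, since you're adapting a blot assay. Their peptide activities should be similar, with only the mutant's p-Ser97 peak growing.

Afterwards, compare each hit's Ser97, tyrosine and peptide results. Conventional inhibitors suppress all three, whereas intermediate-selective ones can spare the last two. Finally, add hits before cell-free translation of wild type, because the mutant is probably an incomplete stand-in. Expect a faint signal there, as only a small fraction gets phosphorylated.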